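A behavioural scientist might assume that a mouse housed alone will attend more closely to others. Yet C57BL/6J mice isolated from the day before watching others receive tones and shocks later learn that fear less well than group-housed observers.

Timing similarly surprises cell biologists. Purified rat insulin-producing cells divide when given glucocorticoids soon after plating, but can stop responding within a week of serum-free culture, while remaining alive. Neither cause is known, but in both cases earlier conditions alter the response to an unchanged stimulus.

**Exercise**

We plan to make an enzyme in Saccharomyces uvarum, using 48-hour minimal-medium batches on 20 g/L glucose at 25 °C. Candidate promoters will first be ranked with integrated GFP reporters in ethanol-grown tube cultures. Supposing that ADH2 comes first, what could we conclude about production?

**Solution**

We could conclude little. Ethanol is the shared stimulus, like the shock or the hormone, but only the production cells first undergo glucose exhaustion, their equivalent of isolation or waiting. The screen may therefore flatter ADH2.

In Saccharomyces cerevisiae, strength on ethanol does not predict strength after the diauxic shift: ADH2 gives roughly thirtyfold less, for uncertain reasons. SSA1 and HXT7 do rise, peaking near 48 and 24 hours respectively. For S. uvarum this is only a suspicion. Make SSA1 the leading candidate, follow all three reporters through the real glucose batch, and choose on low early expression and high expression at harvest.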